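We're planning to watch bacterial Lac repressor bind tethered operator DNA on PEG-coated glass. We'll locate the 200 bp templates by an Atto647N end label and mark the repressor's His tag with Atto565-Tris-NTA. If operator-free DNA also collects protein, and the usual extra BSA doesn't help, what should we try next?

Consider what your control DNA retains: an exposed synthetic group. Appendages like that can give a molecule interactions it never had. A kinase fused to the purification tag GST can, for unresolved reasons, modify a protein that the untagged enzyme ignores.

Your end dye might be catching the repressor's label, which you would misread as sequence-independent DNA binding. Such sticking has been reported for Atto633 with Atto565-Tris-NTA. For your pair it is only a suspicion, although PEG wouldn't be expected to prevent it.

Test it by cutting the dye away, because bleaching leaves its remnants behind. Build a unique restriction site about six bases from the labelled primer's 5′ end. Map, digest, wash and exclude surviving spots before adding repressor. Compare cut and uncut operator-free DNA with labelled repressor and with free label, and keep the digestion if binding falls.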